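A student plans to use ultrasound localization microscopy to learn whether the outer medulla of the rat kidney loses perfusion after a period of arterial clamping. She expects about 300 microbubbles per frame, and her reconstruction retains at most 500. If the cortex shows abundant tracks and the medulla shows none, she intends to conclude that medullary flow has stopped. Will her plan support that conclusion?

**1. Would an empty medulla be enough evidence?**

No. She has not excluded a loss during processing. A per-frame detection cap can remove one vascular bed while its neighbor stays visible. This is known in two-dimensional rabbit eye imaging, where the PALA pipeline capped at 200 loses the retina, even though that cap exceeds the typical count from a pipeline that shows it. In rat kidney at 500, it is a risk to check. Expecting only 300 bubbles doesn't tell her how many candidates her software finds.

**2. What should she add to the plan?**

She should save the raw frames and reconstruct them again with only the cap removed, keeping filters, thresholds and tracking identical. She should log the detections in every frame. Then she should compare the medulla with a region that has no vessels, such as bubble-free coupling gel in the field. Coherent medullary vessels rising above that background would show that the cap hid them. An even scatter of new points would not.

The cap can stay if her own uncapped count never reaches 500, or if removing it leaves her measurements unchanged.

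**3. How should she act on the outcome?**

If vessels return, she must fix the processing before measuring. The uncapped map is a diagnostic and may contain too many false localizations to quantify, as it does with PALA in the eye. She needs a complete pipeline that resolves the medulla with low background, copied whole before she varies its parts. The eye pipeline's 50 Hz high-pass filter and vitreous-based subtraction were chosen for that organ, so she would have to check them before adapting them to kidney.

If the medulla stays empty, she should examine her filters, imaging plane and sensitivity at depth, and then pursue lost perfusion as the explanation.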